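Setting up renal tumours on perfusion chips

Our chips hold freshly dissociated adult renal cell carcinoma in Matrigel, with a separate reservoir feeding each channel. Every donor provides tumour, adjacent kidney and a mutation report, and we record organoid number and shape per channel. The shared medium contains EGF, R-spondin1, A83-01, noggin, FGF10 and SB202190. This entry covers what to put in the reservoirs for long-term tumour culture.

1. Start with EGF at 50 ng/mL, and leave out A83-01 and R-spondin1 from the day of loading. The carcinoma generally needs EGF, whereas the other two encourage stray normal epithelium that can take over a channel. Noggin and FGF10 are usually unnecessary.
2. Do not tailor the feed to the mutation report. VHL loss rarely frees cells from added EGF, and unmutated Wnt and TGF-β pathways do not establish a need for supplements.
3. Load tumour and adjacent kidney separately at equal density, feeding each with shared medium or versions missing one factor. Only the normal channels can show whether an omission is selective.
4. On day 14, divide each count by the same tissue's count in shared medium, which corrects for differing baseline growth. Drop factors whose tumour ratio stays near one, especially if the normal ratio falls.
5. Inspect shape, since removing SB202190 can turn organoids cystic.
6. Carry the combined omissions through several passages while tracking tumour mutations. Factors can cover for one another, and the degree of protection in mixed cultures is unknown.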